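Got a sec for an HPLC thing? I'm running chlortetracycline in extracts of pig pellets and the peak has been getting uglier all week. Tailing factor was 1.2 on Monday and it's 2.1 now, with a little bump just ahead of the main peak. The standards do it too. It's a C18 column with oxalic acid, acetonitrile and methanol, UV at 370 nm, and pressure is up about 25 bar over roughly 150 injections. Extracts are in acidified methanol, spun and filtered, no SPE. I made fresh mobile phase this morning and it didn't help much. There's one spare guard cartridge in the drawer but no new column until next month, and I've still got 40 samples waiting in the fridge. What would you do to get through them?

I'd fit the spare guard, after washing the column. Rising pressure and tailing standards point to feed residue fouling the inlet.

1. Remove the old guard and inject a fresh standard. A good peak means the guard was the culprit.
2. With the detector disconnected, wash with about 20 column volumes each of 90:10 water/acetonitrile to clear the oxalate, pure acetonitrile, then 90:10 again. If tailing persists, backflush if the manufacturer allows it.
3. Fit the new guard and equilibrate. Aim for tailing of 1.5 or less and area RSD within 2% over five injections, or your method's limits.
4. If the bump remains, compare old and fresh standards. A bigger bump in the old one suggests 4-epichlortetracycline, so replace it. If both show it, dilute in aqueous oxalic acid or halve the injection to check for solvent mismatch.
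5. Protect the new guard with polymeric SPE cleanup if available, diluting to about 5% methanol before loading and checking spike recovery. Run batches of ten between standards, washing after each batch.

Persistent splitting suggests a void, so borrow a C18 or send the samples out. Meanwhile, move the extracts to the freezer, protected from light, because chlortetracycline epimerises in acidic solution. Re-extract a couple of the oldest samples to check for storage losses.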